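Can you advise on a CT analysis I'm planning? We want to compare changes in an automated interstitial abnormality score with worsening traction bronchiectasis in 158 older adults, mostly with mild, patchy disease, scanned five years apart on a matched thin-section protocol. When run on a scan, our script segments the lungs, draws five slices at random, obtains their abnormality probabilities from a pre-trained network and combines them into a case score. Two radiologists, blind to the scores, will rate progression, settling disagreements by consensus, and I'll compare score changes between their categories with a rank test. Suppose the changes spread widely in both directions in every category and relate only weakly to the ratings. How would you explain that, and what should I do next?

The step I'd look at first is the random draw. Your matched protocol makes acquisition comparable, but the script examines five slices at baseline and five different ones at follow-up, out of hundreds. The scores therefore differ in anatomy as well as time. With mild, patchy disease, one draw can hit a lesion and the next miss it. As a rough illustration, if a tenth of slices are abnormal, five draws miss them all about 60% of the time. These errors are independent, so subtraction adds their variances instead of cancelling them. That could easily exceed five years of true change, while your radiologists can compare the same regions throughout the lungs.

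Differences in inspiration or dependent atelectasis could add scatter too, and the network's abnormality probability need not track traction bronchiectasis closely. Both may contribute, but a mismatch between the measures would not readily explain large apparent improvements in people whose fibrosis is worsening.

Slice sampling noise is the likeliest explanation, so you shouldn't yet conclude that the score and progression are poorly related. Rerun the script several times on the same scans with different seeds, and compare the differences between runs with your five-year differences. Similar spreads would show that sampling dominates. Then score every lung slice, or a dense, anatomically matched set, using a summary that doesn't depend on slice count, such as a mean weighted by lung area, and repeat the rank test. Simply fixing the seed would make the scores repeatable while leaving them just as unrepresentative.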